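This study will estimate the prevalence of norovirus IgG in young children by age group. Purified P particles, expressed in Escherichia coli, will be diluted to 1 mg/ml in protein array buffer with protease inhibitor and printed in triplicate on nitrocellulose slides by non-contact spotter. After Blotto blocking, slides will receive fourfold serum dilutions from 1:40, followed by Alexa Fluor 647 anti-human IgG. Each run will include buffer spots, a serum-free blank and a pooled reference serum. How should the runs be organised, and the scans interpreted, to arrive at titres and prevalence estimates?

Nitrocellulose holds proteins by noncovalent adsorption, and each spot's fluorescence rises with bound IgG until it saturates. Could adsorption distort the P particles enough to hide antibodies? It would have to destroy most epitopes on most particles. These are stable assemblies, printed concentrated and without denaturant, and infection raises antibodies to many sites, so ample recognisable antigen should remain. The reference serum will confirm reactivity in each run.

Randomise sera so that every run contains all age groups, keep each child's dilution series together, and hold scanner settings constant. Accept a run if buffer spots and the serum-free blank are near background and the reference titre is within about twofold of its established value.

Exclude damaged spots, subtract background and take the median of each triplicate. Fit a sigmoid curve to signal against log dilution, and define the titre as the reciprocal dilution at which it crosses a fixed, preselected signal level clearly above background. Normalise titres to the reference serum. Record sera below that level at 1:40 as less than 40, and dilute further any still above it at the last step.

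Count titres of 40 or more as positive. For each antigen and age group, report the proportion positive with a 95% binomial confidence interval, and the geometric mean titre among positives. Show infants under about six months separately, since their IgG is largely maternal.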